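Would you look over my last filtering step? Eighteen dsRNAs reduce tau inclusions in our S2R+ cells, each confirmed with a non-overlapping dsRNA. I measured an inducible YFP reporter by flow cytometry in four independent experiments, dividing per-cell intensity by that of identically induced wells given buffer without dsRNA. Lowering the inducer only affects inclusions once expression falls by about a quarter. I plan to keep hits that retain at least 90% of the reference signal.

Your reference wells contain no dsRNA, which means that you can read these ratios at face value. Trouble arises when the denominator comes from a foreign-gene dsRNA that happens to silence a host gene and reduce the reporter. Hits causing a similar reduction then look normal, and that control has to be checked against untreated cells and another dsRNA. Buffer has no sequence with which to cause that error, so a ratio near 1 here does indicate preserved expression.

Go ahead as planned. Calculate each hit's ratio within each experiment, then report the mean and confidence interval across the four experiments, treating experiments rather than individual cells as replicates. Keep those at or above 0.90, noting any whose intervals cross that line. Your 10% allowance sits comfortably below the loss that changes inclusions by itself.

Rank the retained genes by their remaining expression change, and describe them as suppressing inclusions while keeping at least 90% of mock-treated reporter expression. You need no correction factor or additional plate.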